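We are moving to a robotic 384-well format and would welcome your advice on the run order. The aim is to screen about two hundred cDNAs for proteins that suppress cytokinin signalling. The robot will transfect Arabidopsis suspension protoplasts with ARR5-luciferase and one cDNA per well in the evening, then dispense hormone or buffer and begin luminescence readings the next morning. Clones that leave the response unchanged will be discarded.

Reprogram the robot to start reading about six hours after transfection. By morning, background is higher and induction is severely reduced. If accumulated luciferase is responsible, an earlier start gives it less time to collect. Next, enlarge the weak response about sevenfold or more with ARR2 plasmid, scaling down from 0.5–2 µg per 3 µg of reporter and keeping total DNA equal. ARR2 hides suppression by ARR4, ARR7 and ARR15, so those wells alone cannot justify discarding a clone. Screen every cDNA with and without ARR2, and keep those that suppress under either condition.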